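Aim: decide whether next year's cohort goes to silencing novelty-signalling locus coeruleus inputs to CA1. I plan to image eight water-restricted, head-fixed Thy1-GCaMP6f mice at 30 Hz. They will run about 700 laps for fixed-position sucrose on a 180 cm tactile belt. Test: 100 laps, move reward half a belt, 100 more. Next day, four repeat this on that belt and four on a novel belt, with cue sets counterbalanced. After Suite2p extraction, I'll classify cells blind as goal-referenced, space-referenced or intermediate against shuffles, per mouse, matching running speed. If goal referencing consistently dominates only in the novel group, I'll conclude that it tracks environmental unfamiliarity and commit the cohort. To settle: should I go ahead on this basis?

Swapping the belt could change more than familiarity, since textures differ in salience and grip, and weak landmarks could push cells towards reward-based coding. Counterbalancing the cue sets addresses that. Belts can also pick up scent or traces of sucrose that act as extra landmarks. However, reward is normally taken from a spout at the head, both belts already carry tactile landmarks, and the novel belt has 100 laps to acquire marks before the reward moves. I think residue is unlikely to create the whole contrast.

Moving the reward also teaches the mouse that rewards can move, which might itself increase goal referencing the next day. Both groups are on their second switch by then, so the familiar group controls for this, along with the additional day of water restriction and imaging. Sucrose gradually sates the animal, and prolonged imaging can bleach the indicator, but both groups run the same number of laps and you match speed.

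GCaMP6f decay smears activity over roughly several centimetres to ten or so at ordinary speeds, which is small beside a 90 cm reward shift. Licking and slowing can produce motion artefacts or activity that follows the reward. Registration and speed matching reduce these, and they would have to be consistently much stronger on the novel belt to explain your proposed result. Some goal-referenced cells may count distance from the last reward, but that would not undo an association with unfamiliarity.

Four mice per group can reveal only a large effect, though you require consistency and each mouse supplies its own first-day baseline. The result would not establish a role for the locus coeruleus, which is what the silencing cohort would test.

That cohort does rest on a prediction you have not tested, though. If goal referencing tracks unfamiliarity, it should subside once the new belt is familiar. Is there a reason it might not? Swapping the belt also gives the mouse its second setting for the same task, and it may learn that reward is a steadier guide than textures. The belt stops being new, but it never stops being second. Your familiar group never changes setting, so neither it nor cue counterbalancing separates these effects, and you could spend a year pursuing novelty signals for a lasting effect of history. Results in second environments are mixed across labs, so neither outcome should be assumed.

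I would add one stage before deciding. Run both groups for about 700 more fixed-reward laps on their respective test belts, matching the original training, and repeat the reward move. Commit the cohort only if the second-belt mice return towards their own first-day baselines. If goal referencing still dominates, do not attribute it to unfamiliarity.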